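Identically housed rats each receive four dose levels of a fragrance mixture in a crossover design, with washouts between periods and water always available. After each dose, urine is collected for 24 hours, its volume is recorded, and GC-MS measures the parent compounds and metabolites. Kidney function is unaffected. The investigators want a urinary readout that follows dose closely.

**Should concentration times volume track dose better than concentration?**

It may do worse for most analytes. Uniform housing and full-day collection probably leave little dilution to remove, while volume adds collection error.

**What about polar metabolites?**

Expect a few hundredths more R², or a loss. Their scatter may mainly reflect absorption, metabolism and assay recovery.

**How should you choose?**

Evidence is limited, so fit both measures against dose for each analyte. Bootstrap the R² difference, resampling whole rats, and keep concentration unless amount convincingly wins.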